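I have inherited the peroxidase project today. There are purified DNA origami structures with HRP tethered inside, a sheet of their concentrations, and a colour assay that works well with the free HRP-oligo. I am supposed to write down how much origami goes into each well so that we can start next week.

Those concentrations came from DNA absorbance, which includes unoccupied structures, so I cannot simply copy the enzyme molarity. At pH 5, tubes of unknown occupancy can run fivefold slower with o-phenylenediamine, and worse with TMB, despite four capture strands. Well-loaded closed cages can reach 9–10 times free turnover with ABTS at pH 7.5. Results vary among labs, and the explanation is untested. I will first assay origami at 0.1–40 times the conjugate concentration in our buffer and substrate. Using blank-corrected initial rates per mole, I will calculate r as origami over conjugate, then divide our usual concentration by r.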